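Anyone studying kidney transport might assume that the phosphate uptake stopped by LC-1 belongs to its published target. In human membranes, my dear student, the compound also stops two sister transporters, so the estimate comes out too high.

Clotting researchers face this with GsMTx-4. They use it against force-activated channels, but it also dampens an ATP receptor that encourages clotting, which can exaggerate the channels' share. Each time, a bystander's contribution goes to the target. I write because your plan invites the comparison.

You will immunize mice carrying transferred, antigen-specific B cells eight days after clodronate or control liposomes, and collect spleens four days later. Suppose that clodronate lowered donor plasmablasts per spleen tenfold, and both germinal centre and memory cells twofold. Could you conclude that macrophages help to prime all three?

Your totals, like theirs, would combine the intended effect with any other that pushes the same way. Your bystander is the general B cell population, which clodronate can deplete despite your wait, though nobody knows how. Were it halved, with donors following, only a fivefold plasmablast defect would remain.

The evidence across laboratories is inconsistent, so count total B cells in your own mice and report any decline separately. If there is one, normalize each donor subset to that spleen's B cells, after confirming similar donor frequencies in unimmunized recipients of both treatments. Call a defect selective only if it survives normalization and the subset also falls as a share of donor cells.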